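In fixed brain, a GFP antibody can light up neurons while barely marking neighbouring astrocytes that also express GFP. Heating the sections brings the astrocytes into view, probably by uncovering sites masked during fixation. Good staining of one target thus says little about whether another is accessible. We ask blotting users to consider this before booking.

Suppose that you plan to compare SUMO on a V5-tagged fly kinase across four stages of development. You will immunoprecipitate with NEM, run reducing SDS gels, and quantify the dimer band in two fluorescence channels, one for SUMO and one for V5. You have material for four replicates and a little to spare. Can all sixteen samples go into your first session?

Your measurement comes from a structure that preparation leaves assembled, and sites enclosed in such structures tend to be underreported. A strong V5 band could reassure you just as the bright neurons do, while SUMO goes unseen like the astrocytes' GFP. All four replicates could agree on a false negative.

Book a pilot first, because an SDS-resistant dimer can conceal SUMO even after transfer. Incubate portions of spare immunoprecipitate in reducing 2× SDS loading buffer, trying 5, 15, 30 and 60 minutes at 95°C, since no universal time is known. Adopt the shortest that converts nearly all dimer into recoverable monomer. Then allow two lanes per sample, routine and dissociated, plus a SUMO-positive control on each blot, and look for SUMO gained on the released monomers.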